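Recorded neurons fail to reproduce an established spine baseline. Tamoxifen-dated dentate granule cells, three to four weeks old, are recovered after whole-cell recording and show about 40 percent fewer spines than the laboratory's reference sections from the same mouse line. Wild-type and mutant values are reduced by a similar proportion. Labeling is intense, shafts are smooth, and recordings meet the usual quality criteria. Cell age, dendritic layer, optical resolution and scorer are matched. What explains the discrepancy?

My best bet is the preparation, assuming your reference sections come from perfused mice. Young granule cells that are patched, filled and fixed in acute slices can show a deficit this large, in similar proportion across groups. Newly formed spines may retract during slicing or filling, though the mechanism is uncertain. Smooth shafts and good recordings argue against gross injury but do not exclude spine loss. Intense labeling makes incomplete filling unlikely, though a saturated shaft can hide short spines, so check the raw stacks first.

The other serious candidate is that you are patching a less mature subset of the labeled cells. Tamoxifen dates recombination, and labeled progenitors can keep dividing, so cells at the same interval after injection differ in true age and maturity. Spine density rises steeply between three and four weeks, so a lag of several days could produce this gap. Patching may favor small cells near the hilus, or those with the high input resistance expected of young neurons, while reference counts may favor well-developed arbors. Either bias would affect both genotypes.

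To separate these, take three or four mice, fix one hemisphere immediately and slice the other as usual. Using the reporter channel throughout, count spines blind in immediately fixed cells, unpatched cells in recorded slices, and patched cells, alongside your reference sections. Also measure soma position, dendritic length and reach into the molecular layer. Your existing slices may already provide the unpatched comparison.

If unpatched neighbors are also low, suspect slicing or fixation: shorten incubation, review the cutting and fixation conditions and sample deeper cells. If patched cells are lower than their neighbors despite comparable arbors, try five to ten minute fills with fresh internal solution and immediate fixation. If only patched cells are low and their arbors are smaller, selection is the likely explanation, and the gap should shrink among morphologically matched cells. Choose targets by a random rule, or tighten birthdating with EdU or a retrovirus.

The genotype comparison probably remains valid, since the mutant to wild-type ratio agrees between preparations. Use identically recorded wild-type littermates as its baseline, matching time since slicing, fill duration and fixation, and report the reference sections separately. Base power calculations on the smaller absolute difference in filled cells.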